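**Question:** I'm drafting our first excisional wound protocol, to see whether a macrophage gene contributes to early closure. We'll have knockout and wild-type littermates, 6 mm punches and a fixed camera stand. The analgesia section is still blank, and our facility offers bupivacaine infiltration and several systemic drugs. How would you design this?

**Best answer:** Whatever goes in that section becomes part of your baseline. A supposedly neutral ingredient can produce the very outcome you're looking for, leaving your real variable little to add. Pharmacologists see this with the kinase inhibitor IPA-3: in certain leukaemia lines its negative control is the better killer, which makes the comparison useless.

For you, the outcome is slow healing, and the suspect is anything injected into the wound bed. Handicap the wild types and you'll underestimate the gene, perhaps to zero.

Bupivacaine can do this. The slowing can outlast the block by days and eliminate a genotype difference, though wounds finally close at the usual time. Dampened inflammation is a plausible but untested explanation, and other labs' experience is mixed, so build in a check.

Agree systemic pain relief for all animals with your vet, then randomise within genotype to local bupivacaine or saline. Normalise to day 0, take the area under the curve through day 5, and estimate the genotype-by-drug interaction. Don't call the gene dispensable from the bupivacaine arms.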